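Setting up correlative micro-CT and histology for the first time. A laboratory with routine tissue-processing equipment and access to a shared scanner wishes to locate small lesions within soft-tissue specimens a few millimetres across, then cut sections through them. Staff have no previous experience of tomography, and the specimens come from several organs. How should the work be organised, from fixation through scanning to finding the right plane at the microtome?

The simplest route is to scan specimens unstained in paraffin, then section the same block, so that the tissue keeps its shape between the two. Results vary between laboratories, so begin with a spare specimen from each organ, check its scan against stained sections, and have the scanner staff help save a protocol.

1. Fix in neutral buffered formalin for about 24 hours, ink one side, and process routinely.
2. Embed without bubbles and trim excess wax. Keep the cassette out of the beam, and cut an asymmetric notch as a landmark.
3. Mount the block firmly. Start at 40 to 50 kV with little or no filtration, 3 to 5 µm voxels and about 1,500 to 2,000 projections. Lesions should span at least five voxels.
4. In Fiji or 3D Slicer, reslice the volume parallel to the block face and record each lesion's depth. Lightly facing the block before scanning gives a reliable zero.
5. Align that face to the knife and count the microns removed, stopping about 100 µm short. Compare a quickly stained section with the CT, using vessels and outlines to correct depth and tilt.
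6. Collect serial 4 µm sections through the target, staining every fifth and keeping the rest for immunostains.

Lung usually shows well in wax, whereas lesions in solid organs such as liver may not. For those, try narrower blocks, longer scans, drift correction and phase retrieval. Failing that, try buffered iodine overnight and scan wet before embedding. Fixed liver can also be freeze-dried and scanned unstained, with air giving the contrast, then rehydrated and embedded, though it may lose a third of its length. With either, check on spares that lesions show and your immunostains tolerate it. Processing will change the tissue's size, so navigate by landmarks.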